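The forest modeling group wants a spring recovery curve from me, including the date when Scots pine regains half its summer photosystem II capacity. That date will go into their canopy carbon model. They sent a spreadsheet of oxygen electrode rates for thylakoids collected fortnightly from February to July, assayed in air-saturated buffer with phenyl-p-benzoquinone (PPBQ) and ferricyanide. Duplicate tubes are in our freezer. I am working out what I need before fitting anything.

An oxygen trace from pine thylakoids is a balance between water splitting and a light-driven uptake that needs oxygen to run. The acceptors leave that uptake active, and no dark baseline captures it. It can be two to three times stronger in early spring than in summer, enough to make active samples show net consumption. A curve through this spreadsheet would mix PSII recovery with fading uptake and could put the halfway date too late.

So I will remeasure the duplicates with the uptake starved of oxygen, treating all dates alike.

First I will load the calibrated chamber with 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol, plus 250 µM PPBQ and 500 µM ferricyanide, held at 11 °C. These freeze-thawed membranes require no uncoupler.

With the chamber closed, I will needle in nitrogen until the signal sits at zero. Next comes the sample, 50 µg of chlorophyll, added in the dark. It brings oxygen along, so the gas must stay on until I see zero a second time, roughly 8–10 seconds. Then I will stop the flow, seal with no trapped bubbles and start 60 seconds of light straight away.

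I will take the slope from an early straight segment because accumulating oxygen can feed uptake again. My rate, in µmol O₂/mg chlorophyll/h, is drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg). The one-minute yield goes beside it, and both are net figures.

The evidence behind purging is slim, so I will also run matched aliquots in air across the season. Depressed or falling traces in air would confirm interference in our material.

Only then will I divide the purged rates by their summer mean, fit the curve and read off any crossing of one half. If even February lies above half, the modelers will need a different threshold.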